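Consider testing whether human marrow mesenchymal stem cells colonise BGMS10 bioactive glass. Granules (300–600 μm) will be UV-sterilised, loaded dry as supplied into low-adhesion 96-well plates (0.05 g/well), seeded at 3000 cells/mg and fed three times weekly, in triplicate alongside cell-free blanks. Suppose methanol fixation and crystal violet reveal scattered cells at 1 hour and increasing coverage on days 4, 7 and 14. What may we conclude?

We may conclude that the cells attach to BGMS10 and progressively colonise it over two weeks under these conditions. Scattered cells at 1 hour show initial attachment, and increasing coverage at three later times shows that the surface supports a lasting population. The low-adhesion plastic leaves the granules as the main place to anchor, while the cell-free blanks distinguish stained cells from dye taken up by the reacting glass.

One might wonder about using the granules without presoaking, since bioactive glass releases ions and raises pH, and 50 mg in roughly 0.2 mL is a heavy load. However, harmful alkalinity would kill or detach cells, working against the observed trend. It may have slowed the first few days, but feeding repeatedly replaces the medium, and coverage was already increasing by day 4. It was therefore not severe enough to prevent colonisation.

Coverage reflects both spreading and division, so the result is best reported as qualitative evidence that BGMS10 supports adhesion and colonisation by human marrow mesenchymal stem cells.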